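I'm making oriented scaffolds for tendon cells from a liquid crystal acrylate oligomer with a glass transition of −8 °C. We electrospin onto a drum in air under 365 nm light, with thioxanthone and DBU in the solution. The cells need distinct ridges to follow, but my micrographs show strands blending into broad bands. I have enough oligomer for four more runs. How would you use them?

Fibers that land above their glass transition keep flowing until crosslinks hold them, so your micrographs record how far they spread before gelation. A colder drum would slow that spreading, but it would also slow the reaction that ends it. Moderate warmth appears to favor the reaction overall.

Spend your material on two pairs of runs. In each pair, leave the drum unheated once, and once hold its surface near 50 °C with an infrared lamp. Check beforehand that your uncured oligomer clears above that temperature. Keep everything else fixed, starting with a 26 °C chamber, 0.4 W/cm² of UV and a surface speed of 8 m/s. Use 8–16% thioxanthone and 12–20% DBU by oligomer mass.

Rinse each scaffold in dichloromethane before imaging, since undercured ridges may dissolve. Then look for separate strands by electron microscopy and for birefringence by polarized microscopy. Good ridges do not guarantee oriented mesogens.

Support for heating is only qualitative and comes from a single chemistry, so adopt it if your own pairs favor it.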